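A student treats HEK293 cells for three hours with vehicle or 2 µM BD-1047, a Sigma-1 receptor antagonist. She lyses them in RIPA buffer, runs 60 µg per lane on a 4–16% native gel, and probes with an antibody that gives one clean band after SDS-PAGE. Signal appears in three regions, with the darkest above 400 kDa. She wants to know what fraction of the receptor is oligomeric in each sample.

A native blot records everything the antibody binds, and native samples present epitopes and complexes that denatured samples do not. One clean SDS-PAGE band therefore cannot establish specificity here. In heavily loaded RIPA lysate, a strong top band is probably background. Counting it inflates the oligomer fraction and shrinks the apparent drug effect.

The student should run knockout lysate beside wild type on the native gel and accept only regions that disappear in the knockout. She should also compare 25 and 60 µg loads. Background should fade at the lower load, although fading alone proves nothing. Finally, BD-1047 should move signal from the bottom region into the middle.

If these checks agree, she measures the middle oligomers (O) and bottom protomers (P) and calculates O/(O+P) within each lane, leaving out the top. The bottom may include dimers, and the fraction describes only what survives extraction. This assignment rests on one cell line, antibody and buffer system, so it remains provisional until her own controls support it.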